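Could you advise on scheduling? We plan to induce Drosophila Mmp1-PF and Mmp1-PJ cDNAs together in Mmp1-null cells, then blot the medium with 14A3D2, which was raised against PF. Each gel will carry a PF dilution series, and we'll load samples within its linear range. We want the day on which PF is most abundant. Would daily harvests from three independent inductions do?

Saturated bands could flatten a peak, but your dilution series takes care of that.

What catches my eye is one antibody facing a mixture of related proteins. A relative without the binding site stays invisible, which distorts any answer that ought to include it. Comparing Mmp1 sequences with the whole immunogen shows how this can happen despite the antibody's anti-hemopexin label. It detects PF and PC, probably through a shared stretch just past that domain, and misses PJ, which lacks the stretch.

Your PJ will therefore go unseen, and a measurement of total Mmp1 would come out low. But you are asking when PF peaks, and unseen PJ cannot move that date. Go ahead with 14A3D2 and your three inductions. Harvest parallel wells daily, load equal fractions of their medium, run each time course on one gel, and choose the day with the strongest PF signal.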